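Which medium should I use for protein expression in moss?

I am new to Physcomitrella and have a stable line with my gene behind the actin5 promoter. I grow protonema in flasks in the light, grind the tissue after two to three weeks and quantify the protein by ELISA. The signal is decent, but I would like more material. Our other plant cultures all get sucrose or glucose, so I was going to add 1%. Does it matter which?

Use neither. In a setup like yours, either sugar can cost you most of your protein by harvest, and you should not expect glucose to repay you in biomass. Sucrose is especially deceptive, because an ELISA at one week may look normal even though the product later disappears.

Stay with Knop plus microelements and 1 g/L MES at pH 5.5, starting from roughly 100 mg dry weight per litre. The additive worth trying is auxin. Give at least three flasks 10 µM 1-naphthaleneacetic acid early on, and leave three untreated. Track tissue product, biomass and nitrate right up to your last possible harvest date. Then choose the treatment and day with the highest product per gram multiplied by harvested fresh weight. Auxin can lift content severalfold, but it may reduce biomass.

Don't judge by the microscope. Both sugar and auxin promote the fast-growing filaments called caulonema, although they push production in opposite directions.

The sugar effect is unexplained and is known from just one line and protein at 1%. If you try a lower dose, keep sugar-free flasks beside it for the whole run.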